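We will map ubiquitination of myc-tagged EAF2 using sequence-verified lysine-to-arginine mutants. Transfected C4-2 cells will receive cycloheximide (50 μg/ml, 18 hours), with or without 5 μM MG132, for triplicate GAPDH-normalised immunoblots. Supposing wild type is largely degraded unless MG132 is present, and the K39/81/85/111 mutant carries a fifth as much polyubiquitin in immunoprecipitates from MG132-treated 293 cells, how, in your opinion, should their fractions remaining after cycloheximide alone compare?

Your chase measures how much myc-tagged protein survives, whereas the immunoprecipitate measures ubiquitin accumulated on anything recovered while the proteasome is blocked. Unless lysis was denaturing, some of that smear could belong to EAF2's partners. A mutant that merely lost a ubiquitinated partner would give a weaker smear yet disappear as fast as wild type. However, partners would have to supply about four fifths of the signal. With comparable EAF2 recovery, loss of acceptor sites is the simpler explanation for conservative lysine-to-arginine changes, and a denaturing immunoprecipitation would confirm it.

The remaining ubiquitination could also be enough for degradation, since other lysines, including the one in myc, are still available. But if those sites substituted efficiently, you would expect the smear to be largely preserved. Equal turnover would require the lost chains to be mostly irrelevant to degradation, or a different route to dominate in C4-2 cells. Either is possible, but nothing here points that way.

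The long chase could hide modest stabilisation if both bands fell below detection. As a rough illustration, if 10% of wild type remains at 18 hours, a twofold slower decay leaves about 30%, and a fivefold slower decay about 60%. Both differences would be readily visible. You would need earlier time points mainly if both proteins vanished.

I expect the mutant to retain a clearly larger fraction than wild type after cycloheximide alone, and to gain correspondingly less from MG132. Protection will probably be incomplete, and the fractions need not differ fivefold. Express each GAPDH-normalised band relative to that construct's own starting level, so that higher initial expression is not counted as greater survival.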